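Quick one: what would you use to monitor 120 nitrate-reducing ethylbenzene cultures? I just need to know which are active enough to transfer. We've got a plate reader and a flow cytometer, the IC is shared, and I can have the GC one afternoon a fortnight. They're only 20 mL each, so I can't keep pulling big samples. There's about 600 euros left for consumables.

I'd use the plate reader to measure nitrite and nitrate weekly. The Griess assay gives nitrite, and a second well with vanadium(III) chloride gives nitrate plus nitrite. You need both because active denitrifiers may leave no nitrite behind. Homemade reagents, plates and syringes should fit within 600 euros for several months.

- Take 0.1 mL with a nitrogen-flushed syringe, so ten rounds cost only 5% of each culture.
- Dilute into roughly the 5 to 100 µM range, usually 1:100, and read at 540 nm. Give the vanadium reaction a fixed time, such as an hour at 37 °C, and put both standards, made in diluted medium, on every plate.
- Include a few inoculated controls in the same medium without ethylbenzene, since carried-over organics, and possibly the vitamins, also drive nitrate reduction. In heavily diluted mixed cultures, early growth and nitrite may come before any ethylbenzene is used.
- As a working rule, transfer 10% when nitrate has fallen on two successive readings, clearly beyond the controls, and about half is gone.

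Use the GC afternoon to confirm ethylbenzene loss in a dozen or so positive or borderline bottles against a sterile control, and the IC only to check the assay once. I'd skip flow cytometry, which adds work without showing what the cells are eating.

If the cultures reliably turn more turbid than the controls, without precipitates or oil droplets, OD600 is an even cheaper first screen, leaving fewer bottles to assay.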